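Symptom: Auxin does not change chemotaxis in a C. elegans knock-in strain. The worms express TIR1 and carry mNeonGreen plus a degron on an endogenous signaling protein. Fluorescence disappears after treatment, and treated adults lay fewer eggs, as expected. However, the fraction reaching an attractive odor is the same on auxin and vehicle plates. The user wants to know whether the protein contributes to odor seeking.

Reporting "not required for chemotaxis" would assume that the vehicle worms have a fully working protein. The fluorescent fusion may supply enough activity for egg laying yet too little for odor seeking, leaving auxin nothing further to take away.

Check: Assay the untagged TIR1 parent beside the knock-in, with and without auxin, on three or more independent days. Divide the knock-in's vehicle score by the untreated parent's. A ratio well below one means that the control is already impaired. If it is near one and auxin leaves the parent unaffected, keep the strain.

Fix: Remake an impaired allele with just a linker, a minimal degron and a short epitope such as HA. Make this your default unless you need live imaging. Find edited animals with a separate co-injection marker and PCR, and follow depletion by immunoblotting for the epitope.

Caution: Bulk is a likely but unproven cause, supported by little evidence. Test the new strain against its parent too. If it also fails, move the tag or use an independent perturbation.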